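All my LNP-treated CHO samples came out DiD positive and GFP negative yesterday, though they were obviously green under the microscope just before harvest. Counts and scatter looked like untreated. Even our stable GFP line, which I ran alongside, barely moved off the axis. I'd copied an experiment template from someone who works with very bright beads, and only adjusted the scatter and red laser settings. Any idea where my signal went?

Your GFP detector voltage or gain is almost certainly still turned down for those bright beads. The stable line was dim too, which points to the cytometer, and DiD survived because you adjusted the red settings.

Start a fresh experiment with no inherited compensation and select the 488 nm laser with the 530/30 or equivalent filter. Raise the voltage until untreated CHO cells sit clear of the noise, with your brightest sample still on scale. If the stable line barely moves, run QC beads and have the blue laser and filter checked.

Look at yesterday's files uncompensated on a biexponential axis, as overcompensation is reversible. Low voltage isn't, so you'll probably need to rerun. Save the corrected template and run the stable line first each time.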